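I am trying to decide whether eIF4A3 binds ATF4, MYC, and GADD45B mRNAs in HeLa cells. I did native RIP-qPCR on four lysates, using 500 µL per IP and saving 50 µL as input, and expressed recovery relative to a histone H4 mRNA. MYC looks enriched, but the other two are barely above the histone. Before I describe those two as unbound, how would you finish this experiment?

Single-exon RNAs, including histone messages, crosslink to eIF4A3 and Casc3 above control levels in human cells, although less than spliced RNAs do. A target that matches H4 could therefore still be bound. If H4 is enriched k-fold over true background, your values are about k-fold too low. The most important change is to compare each amplicon with itself in a control IP.

1. Divide each new lysate into 50 µL of input, 500 µL for anti-eIF4A3, and 500 µL for an equal amount of matched IgG. Process both IPs identically.
2. Assay your three targets, H4, and another intronless mRNA such as JUN in every fraction. Include no-RT controls. Intronic amplicons are unsafe substitutes for H4, because poorly spliced introns are also bound.
3. Compute percent input as 100 × f × 2^(Cq_input − Cq_IP). Your f is 50/500, or 0.1.
4. Divide each amplicon's eIF4A3 percent input by its IgG percent input. Show both recoveries, and do statistics on log ratios across biological replicates.
5. When IgG falls below the quantification limit, use that limit and call the enrichment a lower bound. Compare targets by percent input, since tiny denominators make ratios erratic.
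6. Repeat after confirmed eIF4A3 knockdown, because IgG cannot expose cross-reactivity of your antibody. Real recovery should fall. Use each condition's own input, as knockdown can alter RNA abundance and localization.
7. If you keep the target-to-H4 ratios, label them as preference for spliced RNA.

Crosslinking does not establish how large the bias is in native RIP, and findings vary between labs. Some intronless transcripts look negative in qualitative assays, so H4 may cost you little. Its eIF4A3-to-IgG ratio gives you k for your protocol. Call any transcript unbound, H4 included, only when it is close to IgG and insensitive to knockdown.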